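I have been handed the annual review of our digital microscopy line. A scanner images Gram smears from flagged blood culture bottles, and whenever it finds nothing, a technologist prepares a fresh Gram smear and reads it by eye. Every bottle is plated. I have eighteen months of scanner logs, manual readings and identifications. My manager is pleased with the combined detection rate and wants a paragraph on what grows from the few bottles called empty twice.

I could quote our commonest isolates, but that assumes all organisms are equally easy to find. Sparse or clumped yeasts might be absent from both drops, though that mechanism is unproven. After Gram and Wayson, yeasts, mostly Candida albicans, can account for about half the misses. I cannot borrow that thinly supported fraction for a scanner, but it warns me that miss rates can outweigh prevalence.

So I need one row per organism group, with C. albicans separate and controls removed. From unedited logs, I will count scanner detections (G), manual rescues (W) and isolates missed twice (M). Each row gets a rescue rate, W/(W+M), a double-miss rate, M/(G+W+M), and a share, M/ΣM. My paragraph should lead with those shares.

If our patient mix changes, I can multiply the new prevalences by the double-miss rates and rescale to one.

I must also check that rescues, misses and sterile bottles add up to the scanner's negatives. If the confidence intervals are wide, I will call the ranking provisional, keep collecting, and remind the bench to watch the plates for yeasts.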